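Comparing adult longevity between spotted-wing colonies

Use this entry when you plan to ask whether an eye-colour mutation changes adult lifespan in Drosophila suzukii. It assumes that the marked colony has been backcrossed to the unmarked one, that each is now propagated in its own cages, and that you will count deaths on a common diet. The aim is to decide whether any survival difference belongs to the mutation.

Colonies with matching genes can carry different microbes. In D. melanogaster, an unnoticed infection can shorten a control's life and make a mutant look long-lived, however often the assay is repeated. Treat this as a possibility in D. suzukii and check as follows.

1. Age flies from each colony beyond three weeks under assay conditions, then pool them by colony for RNA. Virus titres in routine stocks are often low.
2. Test for Nora virus, the likely agent in melanogaster, by RT-qPCR with 5 ng total RNA per 10 μl reaction. Include a positive control and a host reference gene, so that a failed reaction is not read as a clean colony.
3. Compare the unmarked colony's lifespan with published values for this species and with a second wild type, allowing for rearing differences. A negative test does not exclude other microbes. If both colonies are negative and the control lives normally, use the ordinary comparison.
4. If either is positive, bleach embryos of both, so that handling is equal. This is also the first thing to try for an unusually short-lived negative control. Use 3% bleach for 3 minutes, rinse twice in distilled water for 1 minute each, and let microbes recolonize from the food. The recipe comes from melanogaster, so check hatching in a small batch first. Allow some weeks, and remember that it resets the microbiome.
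5. Retest the descendants and aged flies from every cohort, because negative colonies can turn positive. As first precautions, handle clean flies separately and keep them away from the feces and used food of untested flies.
6. Measure bleached and unbleached flies of both colonies in parallel. This shows what cleaning changes, although recovery does not identify the microbe.
7. If cleaning closes the gap, do not report a direct effect of the mutation on aging. If the gap remains, move on to genetic rescue or an independent allele.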